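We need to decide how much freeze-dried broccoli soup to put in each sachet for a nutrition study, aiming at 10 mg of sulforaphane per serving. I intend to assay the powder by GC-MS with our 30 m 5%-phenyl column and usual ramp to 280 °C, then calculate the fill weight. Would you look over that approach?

Your fill weight depends on sulforaphane surviving the column. Oven heat changes it into 3-butenyl isothiocyanate, draining the peak into a broad hump despite a cool inlet and transfer line. Losses on 30 m columns aren't settled, so protect the assay. After 1 minute at 60 °C, rise at 10 °C/min to 150 °C and stay for 14 minutes, extending until sulforaphane is out. Inject extracts and standards at 225 °C, split 20:1. Then divide 10 mg by the measured mg/g to set the grams per sachet.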